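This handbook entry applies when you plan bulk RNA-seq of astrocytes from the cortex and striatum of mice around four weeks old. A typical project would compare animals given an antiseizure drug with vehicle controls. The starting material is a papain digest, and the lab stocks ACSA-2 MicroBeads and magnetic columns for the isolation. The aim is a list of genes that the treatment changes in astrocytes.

Sequencing the eluate unchecked could turn a difference in cell composition into an apparent drug response. In myelinating mouse forebrain, about a third of ACSA-2-selected cells can carry the oligodendroglial marker O4. The cause is unknown and the figure rests on thin data from one colony, so measure your own.

1. Stain a normal eluate from each group for ACSA-2, O4, viability and a cell-permeant nuclear dye. Count O4 on live, nucleated single cells to distinguish cells from fragments.
2. Keep the usual protocol if positive cells are rare in every group. Improve cleanup first if the signal is mostly debris or doublets. Continue below if intact positive cells are common or differ between groups.
3. Remove debris and red cells from the digest, then block Fc receptors to limit nonspecific binding.
4. Label with anti-O4 MicroBeads (Miltenyi 130-094-543) according to the datasheet, and apply to a magnetic column. **Keep the flow-through**, which holds the astrocytes. This step removes most of the O4 signal.
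5. Label that fraction with ACSA-2 MicroBeads (130-097-678) and collect the retained cells. Two MS column passes are workable.
6. Stain an aliquot with ACSA-2-APC and O4-PE, each at 1:75, for 15 minutes at 4 °C. Add DAPI and measure purity by flow cytometry. It can reach roughly 85%, which is only a planning estimate.
7. When introducing depletion, process halves of one suspension with and without it. Compare astrocyte recovery, since you may lose some. Also measure Mag or Mog against an astrocyte marker by qPCR, since beads could mask O4 staining.
8. Process all groups alike, because the effect of depletion on expression is not established. Regard myelin hits as possible carry-over until their transcripts are located inside astrocytes.

Proceed to sequencing if recovery is adequate and myelin transcripts fall. If either test fails, move to fluorescence sorting.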